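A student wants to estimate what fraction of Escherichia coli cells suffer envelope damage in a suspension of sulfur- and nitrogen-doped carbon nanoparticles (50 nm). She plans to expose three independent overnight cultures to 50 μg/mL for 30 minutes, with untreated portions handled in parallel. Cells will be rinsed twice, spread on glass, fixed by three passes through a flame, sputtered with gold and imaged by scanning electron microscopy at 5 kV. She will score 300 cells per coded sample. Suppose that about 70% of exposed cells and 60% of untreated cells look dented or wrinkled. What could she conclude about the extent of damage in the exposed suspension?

The untreated cells are the place to start. Most cells in an ordinary overnight E. coli culture have intact envelopes, so finding 60% dented or wrinkled suggests that the preparation is deforming them. That is what this method would be expected to do. Flaming sticks bacteria to glass well enough for staining, but it does not preserve fine surface structure. Without chemical cross-linking, air drying, heat and vacuum shrink and collapse the cells, producing the very features she is scoring.

Could she subtract the background, since both groups share it? That would be reasonable if it were small and independent of treatment. Here it is six times the difference between groups. Nanoparticles might make cells collapse more readily on drying without having breached them in suspension, and cells with real lesions might look just like those wrinkled by the flame. Coding the samples and counting 300 cells cannot separate these possibilities. Even a reproducible ten-point excess would show only that exposed cells look different after this preparation.

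She should fix cells in suspension with about 2.5% glutaraldehyde, dehydrate them through graded ethanol, and use critical-point or HMDS drying, checking that controls look smooth. Propidium iodide uptake in unfixed cells, with a particle-only control, would measure membrane damage independently.

From the present images she cannot estimate the damaged fraction in the suspension. Neither 70% nor the 10% difference is a valid figure.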